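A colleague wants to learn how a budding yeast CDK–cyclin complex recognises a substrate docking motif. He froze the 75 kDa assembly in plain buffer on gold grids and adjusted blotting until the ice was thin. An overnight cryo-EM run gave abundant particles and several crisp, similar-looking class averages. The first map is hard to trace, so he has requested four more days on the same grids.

He should refreeze with a peptide additive and verify the views in 3D before taking that time. Similar-looking classes and an untraceable map suggest preferred orientation, which his existing angular plot can confirm. Four more days would mostly repeat the view he already has, while tilting would fill only part of the gap through effectively thicker ice.

The new sample should contain 0.4 mg/mL complex, his docking ligand and 200 µM of the short, lysine-rich additive resembling the amino end of cyclin B1, mixed on ice. Support for this additive comes from a single laboratory, so matched grids without it are essential. He should process at least 500 movies from each, compare angular spread and directional resolution, and proceed only when views are broad and the density has no streaks.

His question calls for particular care in interpretation. The additive might occupy a substrate-binding groove and pass for his motif. A map with additive but no docking ligand would help distinguish them before he builds anything there.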